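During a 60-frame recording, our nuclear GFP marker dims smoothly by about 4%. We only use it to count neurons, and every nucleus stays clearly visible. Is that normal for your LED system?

Yes, a smooth 4% drop over 60 frames is normal for GFP under LED illumination, and it won't affect your counts while every nucleus stays clearly visible. It is most likely mild photobleaching, though I can't speak to the specifications of your particular unit. LEDs can also lose a little output as they warm up.

Carry on with your current settings. If you count automatically with a fixed threshold, check that the first and last frames give the same number. For much longer recordings, lower the power or exposure and keep the light off between frames.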